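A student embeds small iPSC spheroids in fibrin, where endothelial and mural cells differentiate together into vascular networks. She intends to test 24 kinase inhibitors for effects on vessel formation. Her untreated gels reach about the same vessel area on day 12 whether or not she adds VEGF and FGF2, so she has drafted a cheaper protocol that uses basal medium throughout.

Her controls match in final area, which says little about how their vessels formed.

**1. What do the factors change?** They favor outward sprouting, whereas unsupplemented networks begin assembling inside the spheroids.

**2. What could the cheaper protocol miss?** An inhibitor could abolish vessels in supplemented medium yet leave normal area in basal medium. Other inhibitors may act more strongly without supplements.

**3. What should she do?** She should test every inhibitor with and without 50 ng/mL VEGF plus 20 ng/mL FGF2, compare it with vehicle in the same medium, and accept hits from either.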